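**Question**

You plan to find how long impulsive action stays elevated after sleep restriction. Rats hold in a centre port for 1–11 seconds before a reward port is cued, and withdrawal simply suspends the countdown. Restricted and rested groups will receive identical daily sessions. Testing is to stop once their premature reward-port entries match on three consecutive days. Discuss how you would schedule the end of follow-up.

**Model answer**

Practice might seem to threaten the comparison, but both groups get the same amount. More serious is that recovery is declared from the absence of a multistep response. Such a signal disappears whenever its last step fails, even though the underlying state persists. Fungal spores kept alive by a metal during inhibitor treatment, for example, can seem dead because the assay also requires them to grow.

Here the underlying state is a tendency to start too soon, and the last step is entering the reward port. Rats might regain the ability to cancel a response while still launching too many, so follow-up would end early. For sleep loss this is only a suspicion, which tracking both behaviours would test.

Score incomplete responses, meaning quick pre-cue withdrawals and returns, as a principal outcome with completed ones. They are usually several times more numerous and can reveal differences otherwise missed. Calculate both per trial each day, separating holds at a preset four seconds. Stop only when both lie within a prespecified margin of the rested group, including at long holds.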